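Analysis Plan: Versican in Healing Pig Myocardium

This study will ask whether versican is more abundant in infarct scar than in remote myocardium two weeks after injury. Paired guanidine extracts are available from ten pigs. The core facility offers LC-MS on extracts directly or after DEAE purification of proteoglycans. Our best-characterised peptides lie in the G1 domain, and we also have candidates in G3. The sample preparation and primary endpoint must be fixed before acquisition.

Cleaved G1 fragments lacking glycosaminoglycans elute ahead of the high-salt DEAE peak. In remodelled tissue, their loss can exceed the benefit of a roughly threefold proteoglycan enrichment, making G1 weaker after purification. Our primary endpoint will therefore be the scar-to-remote G1 ratio in unfractionated extract.

Because this expectation comes from limited evidence in human aneurysms, we will pilot both heart regions. Remote tissue with little cleavage may still gain G1 on the column, which would bias a comparison of purified samples.

We will dialyse extracts into 150 mM NaCl buffer at pH 7.5, reserve input, and collect flow-through, early (about 250–600 mM) and late (650–900 mM) fractions. All will receive identical deglycosylation, trypsin digestion and peptide loading. Intensities summed over 50-residue windows will be mapped as log2(late/input), with matched fractions compared by repeated-measures ANOVA and Bonferroni correction. Immunoblots showing versikine early and large versican late would indicate successful separation.

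Late-fraction G1 and G3 will be separate secondary endpoints for chain-bearing forms. We will not merge them, since rising G3 could cancel falling G1.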